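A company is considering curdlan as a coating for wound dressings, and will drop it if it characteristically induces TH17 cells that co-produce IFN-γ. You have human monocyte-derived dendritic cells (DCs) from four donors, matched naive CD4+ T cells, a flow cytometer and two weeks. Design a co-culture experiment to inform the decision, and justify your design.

Model answer: The material acts through an intermediary cell whose response develops over time. In any such relay, connecting the final responder early can capture the effect of fast signals and leave out that of slow ones.

Curdlan-stimulated DCs soon become able to drive IL-17 production, but dectin-1-driven activation of TGF-β takes many hours. Probably for this reason, same-day mixing yields mainly IFN-γ co-producers, and could get the coating rejected on the strength of a scheduling choice.

Priming duration can reverse the apparent phenotype, so I would compare 3 h, 48 h and unstimulated DCs within each donor, co-culturing at 1:1 for five days before restimulation. I would add 20 ng/ml active TGF-β1 to parallel 3 h cultures, expecting co-producers to become a minority if its absence is responsible. I would not call co-production characteristic of curdlan if it dominated only after short priming.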